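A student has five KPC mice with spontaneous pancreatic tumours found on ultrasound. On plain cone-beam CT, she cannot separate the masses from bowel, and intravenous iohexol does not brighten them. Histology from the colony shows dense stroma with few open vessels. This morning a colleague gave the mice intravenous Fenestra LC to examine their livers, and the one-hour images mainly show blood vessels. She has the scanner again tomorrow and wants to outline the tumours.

**1. How should she expect the tumours to look tomorrow?**

They should be patchily bright, ranging from the low level of kidney to roughly that of liver. Although Fenestra LC is a liver agent, it accumulates in these tumours by 24 hours and can remain detectable at six days.

**2. Why do the histology and early scans not predict a dark mass?**

They indicate poor early delivery, which still allows slow accumulation. Iohexol clears within minutes, and one hour is too soon to judge Fenestra LC. Searching tomorrow for a dark gap between bright organs could make her overlook the tumour.

**3. How should she obtain and check her outlines?**

She should scan about 24 hours after injection, using settings such as 60 kV, 0.8 mA and 1440 projections. She should separate the mottled mass from liver and spleen by shape and position, then contour it with its dim regions included. The evidence is limited and supplies no Hounsfield threshold, so she should check each location against ultrasound.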